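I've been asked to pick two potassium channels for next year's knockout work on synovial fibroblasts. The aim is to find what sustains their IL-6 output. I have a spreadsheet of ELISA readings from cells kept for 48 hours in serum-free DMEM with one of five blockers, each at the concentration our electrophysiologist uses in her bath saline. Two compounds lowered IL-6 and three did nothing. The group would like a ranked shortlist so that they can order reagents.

I should measure how well each compound blocks after incubation in our DMEM before dropping any channel. A dose that works in saline can lose much of its effect within minutes in medium, even without serum, so this spreadsheet might simply rank which drugs stayed active. Evidence for such losses is narrow, and I can't apply one correction to all five.

I'll request a series from each bath dose to several tens of times higher, prepared in fresh saline, in DMEM incubated for 15 minutes, and in DMEM left on fibroblasts for 48 hours. On voltage-clamped cells expressing each target, percentage block is 100 × (1 − current with drug / current without drug), with plain medium as a control.

Where the original dose still blocks strongly at 48 hours, its null stands and that channel moves down. Otherwise, the channel stays unranked until we repeat the ELISA with doses reaching sustained block.

To make my shortlist, a channel needs IL-6 per cell to track block and a second blocker to agree. The top dose should also spare another secreted product and a line expressing only related channels.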